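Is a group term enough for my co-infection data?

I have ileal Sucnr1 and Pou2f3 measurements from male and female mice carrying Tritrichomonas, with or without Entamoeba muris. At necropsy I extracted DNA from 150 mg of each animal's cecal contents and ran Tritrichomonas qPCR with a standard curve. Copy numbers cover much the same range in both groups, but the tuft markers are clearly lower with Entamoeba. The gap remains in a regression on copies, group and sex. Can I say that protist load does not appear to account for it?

Copy numbers like these come from protist DNA in whatever material went into the extraction tube, so they describe the compartment you sampled. That causes trouble when the material is feces, since shedding may look unchanged while the cecal population falls. A group difference can then be mistaken for an effect independent of load.

Your DNA came from cecal contents, which is the appropriate place to measure burden, and your groups overlap. Go ahead with the regression you have. Show each mouse on a plot of expression against cecal copies, inspect the residuals, and give the group coefficient with its confidence interval. There is no need to add a different burden assay.

You can write that tuft marker expression was lower in co-infected mice at comparable cecal Tritrichomonas copy numbers, suggesting an additional mechanism. Leave that mechanism open, because reduced ileal succinate, altered microbiota and active suppression could all fit. Also keep the unit as copies, since genome content differs between life stages and a genus-level assay cannot tell you how many protists are secreting succinate.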